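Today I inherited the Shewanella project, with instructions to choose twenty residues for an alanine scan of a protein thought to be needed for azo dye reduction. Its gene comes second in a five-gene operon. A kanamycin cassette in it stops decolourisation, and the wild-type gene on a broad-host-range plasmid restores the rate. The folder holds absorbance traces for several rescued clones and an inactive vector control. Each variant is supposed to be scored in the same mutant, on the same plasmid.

Before choosing residues, I need to know that this assay reports on our protein. The cassette may shut off genes three to five. A single crossover between plasmid and chromosome, downstream of the cassette, would put the plasmid promoter in front of them while keeping kanamycin resistance. A double crossover could remove the cassette. Anything from none to all of the rescue might therefore come from the neighbours, and a dead variant could score as active.

The vector control lacks the shared sequence, and matching clones could all have undergone the same change. The recombination explanation rests on thin, indirect evidence, so I will test it here.

1. I will grow wild type, mutant, vector control and rescued clones, then split each culture between the dye assay and RT-qPCR for genes three to five. This matters most, because expression in the mutant alone says nothing about what happened after transformation.

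2. I will look for repair in the rescued clones with chromosomal primers outside the cloned fragment, and for integration with one vector primer and one chromosomal primer. A successful miniprep would not exclude an integrated copy.

3. I will read those results together. Decolourisation with the later genes still silent means our gene suffices. If they are back on, the rescue only points to the operon.

4. If the answer is unclear, I will build an unmarked in-frame deletion, supply the gene from a distant site with minimal shared sequence, and verify downstream expression again. If that rescue works, this becomes the system for the scan.

5. I will search our collection for other alleles. An insertion that silences the later genes equally, spares our protein's function and still decolourises would argue that downstream loss alone does not cause the defect.

Our protein may well matter even if the original rescue proves ambiguous. The mutagenesis primers can wait until I know.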